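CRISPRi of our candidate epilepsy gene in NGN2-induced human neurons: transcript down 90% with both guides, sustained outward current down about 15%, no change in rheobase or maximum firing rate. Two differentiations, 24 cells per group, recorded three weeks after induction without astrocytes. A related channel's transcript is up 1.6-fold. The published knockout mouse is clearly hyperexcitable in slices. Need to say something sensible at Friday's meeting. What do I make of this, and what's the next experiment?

I'd say on Friday that the transcript knockdown works, but the experiment doesn't yet show whether the gene controls excitability in human neurons. With two differentiations, the 15% current reduction is preliminary, and unchanged firing doesn't contradict the mouse.

There are four explanations worth presenting, likeliest first.

1. The neurons are too immature. At three weeks without astrocytes, the channel may contribute little, and firing may be limited by immature sodium currents. Check resting potential, input resistance and repetitive firing in your controls, and compare the gene's expression with mature neurons.
2. Enough protein remains. Channels can outlast their transcripts, and 10% expression isn't a knockout. Run a western, and start CRISPRi earlier if protein persists.
3. The related channel compensates. A 1.6-fold transcript rise is only a lead, so check that it holds with both guides and in both differentiations before trying a double knockdown.
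4. The mouse phenotype arises elsewhere. It could depend on interneurons or circuits that NGN2 cultures lack, so check whether the paper showed intrinsic changes in excitatory neurons with synapses blocked.

The quickest discriminator is a selective blocker, if one exists. If it barely affects control firing, your assay couldn't have shown a phenotype. If it increases control firing and still works after knockdown, functional channel remains. If it works only in controls, compensation becomes the best explanation.

The next main experiment is to repeat both guides and a non-targeting control on astrocytes, recording at six to eight weeks across at least three differentiations. Record blind, and measure full firing curves, spike width, afterhyperpolarization and blocker-sensitive current, since rheobase and maximum rate can miss a repolarization defect. Treat differentiation as the replicate, and collect protein from sister wells. You can also extract spike shape from your existing traces before Friday.

If mature neurons lacking the protein still fire normally, move to the double knockdown or to multielectrode recordings with inhibitory neurons included.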